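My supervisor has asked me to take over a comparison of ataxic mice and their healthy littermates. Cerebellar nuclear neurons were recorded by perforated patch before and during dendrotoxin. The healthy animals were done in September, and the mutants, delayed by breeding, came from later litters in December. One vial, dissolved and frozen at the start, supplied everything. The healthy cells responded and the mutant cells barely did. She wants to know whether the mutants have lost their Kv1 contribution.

The calendar worries me most. Genotype and stock age changed together, and dendrotoxin can apparently weaken over weeks despite recommended preparation and freezing. September's responses show only that it worked in September. Fading toxin would produce this same pattern, however many mutants I added.

I will start by attaching an aliquot age to every cell and plotting response against age within each genotype. A downward trend would be a warning, although a flat December plot would not reassure me.

Then I will send a remaining aliquot through the same tubing onto large nuclear neurons from healthy mice, where threshold should fall. If it still works, the December data become credible. If it fails, I will not know when it stopped working, and the comparison needs repeating.

For a repeat, I will dissolve fresh toxin, log the date, interleave genotypes, and decide now to exclude unverified stock older than four weeks. Evidence for that cutoff is slight, so the healthy cells recorded alongside will be my real assurance.

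The protocol must resolve a threshold drop of merely 1.5 to 4 mV. I will block fast synaptic transmission to remove effects on release, then record spontaneous rate at zero current. Before comparing spikes, I will bring each cell back to its own control interspike voltage with steady current. Otherwise, depolarization could inactivate sodium channels and hide the drop. I will align at least 50 spikes per condition on their peaks, average them, and take threshold at 10 V/s.

Increasing one-second steps will give me the maximum sustained rate from the last 200 ms, which may fall even if spontaneous firing speeds up. I will also view cells individually, since opposing shifts in width or interspike voltage vanish in a mean.

I can tell her that Kv1 contributes little to somatic firing in mutants only if the toxin works and their confidence intervals exclude meaningful effects. Failing that, she gets the measurements, the stock ages, and an open question.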